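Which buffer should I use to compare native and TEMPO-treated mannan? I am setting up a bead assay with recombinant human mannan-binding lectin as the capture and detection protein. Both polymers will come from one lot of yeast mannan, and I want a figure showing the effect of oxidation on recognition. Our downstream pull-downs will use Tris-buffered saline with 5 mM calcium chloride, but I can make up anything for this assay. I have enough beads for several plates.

Use several, because the apparent effect of oxidation changes with calcium. The oxidized polymer will give less signal. At 30 or 100 mM calcium chloride it gets closer to native than at 5 mM, but never catches up across that range, and native stays the same.

Make all three levels in your saline with 0.1% Tween-20. Use each for binding, washing and detection, with matching blanks. Run both polymers from 100 down to 0.78 ng/mL, lower if they stay maxed out, and compare below the plateau.

If the gap changes, include 5 mM calcium with another 75 mM sodium chloride. If that restores as much as 30 mM calcium, a general salt effect is likely. Charge screening, altered chain shape and carboxylate interactions with calcium are all still only candidate explanations.

Don't adopt 100 mM just because the curves look closer. You could hide weaker binding that affects your pull-downs. Plot the whole series, label a changing difference as buffer-dependent, and draw your conclusion at 5 mM.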